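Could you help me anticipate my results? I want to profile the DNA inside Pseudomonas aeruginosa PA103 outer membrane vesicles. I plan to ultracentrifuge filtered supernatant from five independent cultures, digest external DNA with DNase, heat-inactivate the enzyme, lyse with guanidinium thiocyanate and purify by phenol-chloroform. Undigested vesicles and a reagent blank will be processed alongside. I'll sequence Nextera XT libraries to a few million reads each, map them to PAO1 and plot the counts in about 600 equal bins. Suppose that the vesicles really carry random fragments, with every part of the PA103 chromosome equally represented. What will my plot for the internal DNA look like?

Expect a broadly flat plot. Each bin spans about 10 kb and should collect roughly 5,000 reads, making counting noise only 1–2%.

Could technical bias create peaks resembling selective packaging? Nextera's insertion preferences largely average out over 10 kb, while GC and amplification effects should leave modest ripples. Towering peaks would require far stronger bias. Mapping to PAO1 mainly subtracts signal: regions absent or highly divergent in PA103, such as the O-antigen locus and some islands, will dip or drop out. Bins containing rRNA operons may also dip if you discard multi-mapping reads.

You should therefore see a gently uneven, chromosome-wide plateau with scattered reference-related gaps and no dominant peaks.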